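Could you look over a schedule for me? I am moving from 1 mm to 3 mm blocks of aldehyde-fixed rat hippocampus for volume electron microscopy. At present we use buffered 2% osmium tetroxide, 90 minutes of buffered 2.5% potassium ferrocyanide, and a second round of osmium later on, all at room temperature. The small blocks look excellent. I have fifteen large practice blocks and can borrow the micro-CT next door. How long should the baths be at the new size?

The standard move is to multiply every time by the square of the size ratio, here nine, but that rule is unreliable for ferrocyanide. It estimates how long osmium takes to arrive. Ferrocyanide can also take osmium back out, beginning at the surface, so a short bath may leave the interior undertreated while a very long one can destroy the block. The calculated 13.5 hours is only a candidate.

Nor would I impose a 12-hour ceiling. Experience of damage varies between labs, and 2 mm brain can stain well with 17–22 hours and further osmium. If you find a protocol validated for blocks like yours, use all of it. Otherwise, here is my plan.

First, estimate the initial osmium time with t₂ = t₁(x₂/x₁)², where t is time and x is depth. Cut one block open to confirm that the stain reached its middle.

Next, put pairs of osmicated blocks into your usual ferrocyanide for 90 minutes and for 6, 12, 18 and 24 hours. You can adjust these times, but hold everything downstream constant, especially the second osmium.

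Meanwhile, immobilise another block in a sealed vial of ferrocyanide in the micro-CT and collect roughly one projection a minute. After correcting for illumination and the solution's absorption, graph the signal against depth and time. Measure the block's height throughout, because 2% linear shrinkage mimics a gain of about 6% in metal.

Most importantly, section each timed block and compare its outer and central membranes in the electron microscope, since CT cannot judge their contrast. Dull central membranes call for longer. Bleaching at the border or around vessels, or a friable surface, calls for less. Little is known about when damage begins, so rely on these images.

Finally, adopt the briefest bath that works at both depths. If none does, consider thinner blocks.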